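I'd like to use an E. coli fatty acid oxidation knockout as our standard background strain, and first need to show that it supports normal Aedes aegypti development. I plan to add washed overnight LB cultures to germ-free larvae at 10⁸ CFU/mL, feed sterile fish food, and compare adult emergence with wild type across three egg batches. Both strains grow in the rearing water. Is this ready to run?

Your comparison gives both groups a second source of what the gene might provide, and a generous shared supply can erase a real difference. In mice, gut microbes induce the immune signal IL-18, which is probably why a mutation that raises it can look silent in the intestine until the animals are germ-free.

Your second source is the inoculum. Larvae digest those broth-fed cells, probably gaining enough nutrients to cover the defect. Knockouts in this pathway can look entirely normal at 10⁸ CFU/mL, so you could approve a deficient strain.

Make about 10³ CFU/mL your main test, once wild type proves reliable there, and retain 10⁸ as a rescue comparison. Plate water and washed larvae, including fourth instars, to distinguish scarce bacteria from poor metabolic support.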